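Dear student,

Seeing a leaf stay firm after injection with a wall-digesting enzyme, you might call the enzyme useless. Yet an acid-loving pectate lyase can do almost nothing in neutral saline and soften the leaf within hours in acidic buffer. The buffer has decided its rank.

Glial progenitors can be misjudged too. Converted with the medium and drugs also used for fibroblasts, they make few dopamine neurons, but a simpler medium gives far more, possibly because glia are already closer to neurons. Each newcomer is being judged on somebody else's home ground.

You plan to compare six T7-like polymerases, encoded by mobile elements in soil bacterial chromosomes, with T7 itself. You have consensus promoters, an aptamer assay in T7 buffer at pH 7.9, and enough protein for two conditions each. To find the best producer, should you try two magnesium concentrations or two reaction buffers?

Your first option leaves unrelated candidates at one inherited acidity, and the further that lies from a candidate's preference, the worse it will look. Your polymerases stand where the lyase and the glia stood, so you could reject the best of them twice over.

Choose two buffers. The analogies can't tell you which, but polymerases mined from phage genomes can peak sharply near pH 6.5. T7 buffer then understates them roughly two- to sixfold, and pH 7.0 recovers little. Few have been examined, and yours may differ, so find out before discarding any. Use 40 mM MES at 6.5 and HEPES at 7.5, measuring pH at 37 °C with nucleotides and magnesium present. Dilute into a common neutral dye buffer before reading, and tune magnesium afterwards.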